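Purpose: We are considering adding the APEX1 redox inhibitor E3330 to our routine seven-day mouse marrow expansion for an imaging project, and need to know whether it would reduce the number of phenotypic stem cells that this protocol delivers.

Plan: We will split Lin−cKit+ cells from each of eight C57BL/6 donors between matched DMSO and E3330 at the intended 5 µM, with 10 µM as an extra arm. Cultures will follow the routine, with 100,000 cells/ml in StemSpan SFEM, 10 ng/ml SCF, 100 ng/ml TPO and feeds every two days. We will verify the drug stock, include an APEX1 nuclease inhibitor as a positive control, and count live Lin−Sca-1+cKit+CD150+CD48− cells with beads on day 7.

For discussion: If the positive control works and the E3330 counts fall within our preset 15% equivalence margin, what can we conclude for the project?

Our decision concerns how many cells with a particular surface phenotype we have on day 7, and the plan measures exactly that under the conditions we would use. Bead counts give us absolute numbers, so a stable percentage cannot hide a shrinking culture. Splitting each donor between treatments also removes much of the variation between mice.

A flat result could mean that we gave too little drug to inhibit APEX1 redox activity fully, particularly since albumin in SFEM may bind some of it. That would undermine a claim that stem cells do not need this activity. But 5 µM in this medium, on this feeding schedule, is the exposure we intend to use, so any binding or decay is part of what we are testing. Verifying the stock deals with the possibility of a bad batch. The 10 µM arm tells us something about our headroom, although a loss there would not overturn equivalence at 5 µM, and a gain would not excuse a loss at the working dose. Likewise, harm that emerges only after longer culture would fall outside our seven days.

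The nuclease inhibitor acts on a different function of APEX1, so it cannot show that E3330 has engaged its target. It does show that our cultures and gating can register a loss, which is what we need from it. Surface markers can also drift in culture and need not track the ability to repopulate a mouse, but we are asking only about phenotypic yield, so transplantation would not help us decide.

The one thing to hold ourselves to is that the confidence interval for the paired ratio of E3330 to DMSO, and not just its mean, lies within the 15% margin. If eight donors leave a wider interval, the result is inconclusive.

If that condition is met and the positive control works, we can conclude with good confidence that 5 µM E3330 does not reduce the day 7 yield of phenotypic stem cells by more than 15% in our protocol. We should run the experiment as planned and, on that result, add the drug for the imaging project.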